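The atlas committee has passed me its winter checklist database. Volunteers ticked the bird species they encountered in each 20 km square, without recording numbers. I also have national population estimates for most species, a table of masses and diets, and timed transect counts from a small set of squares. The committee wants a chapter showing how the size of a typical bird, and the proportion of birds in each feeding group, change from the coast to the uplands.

These ticks give me what overlaid range maps would: a species list per square. I could manufacture abundances by dividing each national total by its occupied area, but a finch would then have the same density on a bare hilltop as on its best farmland. A few such species could control nearly every average. Leaving abundance out only causes bias to the extent that locally common species differ in their traits from rare ones, and often they hardly do. Equal weighting is therefore my starting point.

1. I'll assemble winter lists on the equal-area squares, query records outside known elevation limits, and retain species that have no national estimate.
2. I'll take logs of body mass, since it is strongly skewed.
3. With S species in a square, each gets weight 1/S. Mean log mass is the sum of log masses over S, and a feeding group's share is its species tally over S.
4. Within each transect square, I'll correlate log abundance with log mass and run an analysis of variance across diets. A strong relationship would tell me that I am underrepresenting the traits of common birds.
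5. I'll reserve widely separated transect squares and calculate Σnt/Σn, where n is the effort-corrected count and t is log mass or a zero-or-one indicator of diet. Regressing mapped on observed values gives me R² and slope.
6. I'll repeat this with population weights, restricting both versions to the same species, and switch only for metrics that improve. The share of vertebrate eaters deserves a close look, as modeled abundance can help there.

The chapter should say that gradients will probably be flattened and peaks underestimated. Getting species richness right won't prove that the traits are right. The evidence for this approach comes mostly from North American winter range maps, so my transect check has to establish whether it carries over to our atlas.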